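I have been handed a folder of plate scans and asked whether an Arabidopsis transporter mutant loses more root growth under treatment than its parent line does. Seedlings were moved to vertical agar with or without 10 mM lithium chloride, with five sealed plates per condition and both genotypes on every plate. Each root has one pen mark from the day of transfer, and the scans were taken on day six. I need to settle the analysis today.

Can I trust one interval covering the whole experiment? I would hesitate if the inhibitor were near its solubility limit. Rapamycin at about 10 µM, for instance, can lose its effect on roots within two days, and precipitation is a possible reason. A final length would then dilute a brief response with several days of normal elongation. I would need new plates, tip positions for every day, and daily ratios of treated to control growth to find when the compound was active.

But this is lithium chloride. It is stable, and 10 mM is far below its solubility limit, so the roots stay exposed for all six days. Any adjustment the plants make to it belongs to the tolerance I was asked about. These scans will do.

I will trace every root from its pen mark to its tip and report treated growth relative to untreated growth for each genotype. Then I will test the genotype-by-treatment interaction on log growth, with plate as a random effect, to see whether the mutant loses proportionally more.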